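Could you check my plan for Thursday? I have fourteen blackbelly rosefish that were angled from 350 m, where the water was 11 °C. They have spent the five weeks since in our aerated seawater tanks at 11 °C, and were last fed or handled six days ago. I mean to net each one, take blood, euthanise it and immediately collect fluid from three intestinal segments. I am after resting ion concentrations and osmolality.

Immediate dissection misleads when fish have just been hauled from depth, because the ascent probably drives seawater into the gut and creates a false absorption gradient. Yours have had five weeks at habitat temperature and are already fasted and undisturbed, so go ahead on Thursday.

Keep the segments separate, spin out solids, and measure ions and osmolality in gut fluid and plasma. Compare segments with fish as a random effect. You can report the results as resting values, stating the holding conditions, including surface pressure.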